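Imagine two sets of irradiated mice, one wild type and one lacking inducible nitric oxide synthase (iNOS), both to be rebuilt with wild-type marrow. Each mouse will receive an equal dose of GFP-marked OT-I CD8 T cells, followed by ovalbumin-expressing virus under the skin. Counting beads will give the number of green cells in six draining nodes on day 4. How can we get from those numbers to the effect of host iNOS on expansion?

First calculate each group's swelling, using uninfected mice of that same chimera type:

S = total node cells with infection ÷ total node cells without infection.

The need for S follows from how a node fills. Ignoring death and exit, the specific count N is roughly R × E, where R is the number of specific cells recruited and E is their average expansion. Between knockout and wild-type hosts, therefore:

N(knockout)/N(wild type) ≈ [R(knockout)/R(wild type)] × [E(knockout)/E(wild type)].

Reading the count ratio as expansion assumes equal recruitment. S checks that assumption, although it is not a correction factor. Irradiated iNOS-deficient hosts with wild-type marrow fail the check: they do not trap lymphocytes, and their N is far below that of control chimeras.

A chimera must also reflect the phenotype it is meant to locate. Intact knockouts have about twice the wild-type N on day 4. Wild-type hosts with deficient marrow trap lymphocytes yet have low N, so direction needs its own comparison.

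Accept N as expansion when S is comparable and the direction fits intact knockouts. When swelling fails, record the host contribution as unresolved.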